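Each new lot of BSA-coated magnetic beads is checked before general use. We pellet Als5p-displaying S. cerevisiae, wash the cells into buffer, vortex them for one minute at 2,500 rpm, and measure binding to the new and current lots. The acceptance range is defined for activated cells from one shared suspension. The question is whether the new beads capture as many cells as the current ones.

Centrifugation misleads when binding is supposed to represent cells in culture, because one spin and gentle resuspension can make Als5p cells bind about 70% more. That question requires direct sampling from buffered medium. Here the specification calls for activated cells, and both lots receive the same suspension, so wash as usual.

1. Pellet and wash one batch at the usual settings. This gives every tube the same buffer and handling history.
2. Vortex for one minute at 2,500 rpm to produce the state that the acceptance range assumes.
3. Dispense three 1 mL portions per lot, alternating between lots so that settling and timing favor neither.
4. Add one bead per ten cells and shake for ten minutes at 170 rpm. Fixed conditions keep the lots comparable.
5. Collect the beads and rinse once gently to remove free cells. Release bound cells with 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number.
6. Divide the new lot's mean by the current lot's mean, and accept it if the ratio is within range.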